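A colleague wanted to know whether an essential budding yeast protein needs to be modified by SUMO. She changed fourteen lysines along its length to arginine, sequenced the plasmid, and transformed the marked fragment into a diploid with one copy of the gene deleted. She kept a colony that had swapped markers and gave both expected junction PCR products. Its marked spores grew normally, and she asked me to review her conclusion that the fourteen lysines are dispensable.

Her conclusion is premature, because she has not shown that the spores carry fourteen arginines. Plasmid sequencing describes the input, while marker exchange and junction PCR locate the insert. The diploid's other chromosome carried the wild-type gene, which could have restored lysines through recombination or repair. One restored acceptor site might be enough for normal growth. How often such losses occur is not established, so she needs to check her own strains.

She should amplify the entire gene from genomic DNA of haploids from several independent transformants and read all fourteen codons, especially those near fragment ends or far from the marker. Mixed peaks would suggest an extra wild-type copy. Tetrads should give four viable spores with the marker segregating 2:2. Any restored lysine remains untested.

If lysines keep returning, she should put the complete allele, with its native promoter, on a centromeric plasmid, sporulate the deletion diploid carrying it, and recover haploids with both deletion and plasmid. After verifying the allele again, she can compare growth against the wild-type gene on the same vector.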